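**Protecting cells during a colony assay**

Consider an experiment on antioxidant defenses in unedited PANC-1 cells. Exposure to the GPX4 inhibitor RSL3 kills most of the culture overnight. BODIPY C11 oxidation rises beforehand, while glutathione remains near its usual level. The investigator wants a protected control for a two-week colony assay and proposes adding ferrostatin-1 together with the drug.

Ferroptosis protection falls short in pancreatic cancer cells lacking GCLC, whose death is mainly apoptotic. Those mutants are cloned with fresh 3 mM reduced glutathione and 100 µM β-mercaptoethanol. Here, glutathione synthesis is intact, and inhibiting GPX4 produces the lipid oxidation typical of ferroptosis. Ferrostatin-1 is therefore the appropriate control. Add it with RSL3, commonly at 1 µM, renew it at each feeding, and include vehicle and ferrostatin-only dishes. Rescue results are not uniform across laboratories, so confirm that it suppresses the oxidation signal and preserves colonies.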